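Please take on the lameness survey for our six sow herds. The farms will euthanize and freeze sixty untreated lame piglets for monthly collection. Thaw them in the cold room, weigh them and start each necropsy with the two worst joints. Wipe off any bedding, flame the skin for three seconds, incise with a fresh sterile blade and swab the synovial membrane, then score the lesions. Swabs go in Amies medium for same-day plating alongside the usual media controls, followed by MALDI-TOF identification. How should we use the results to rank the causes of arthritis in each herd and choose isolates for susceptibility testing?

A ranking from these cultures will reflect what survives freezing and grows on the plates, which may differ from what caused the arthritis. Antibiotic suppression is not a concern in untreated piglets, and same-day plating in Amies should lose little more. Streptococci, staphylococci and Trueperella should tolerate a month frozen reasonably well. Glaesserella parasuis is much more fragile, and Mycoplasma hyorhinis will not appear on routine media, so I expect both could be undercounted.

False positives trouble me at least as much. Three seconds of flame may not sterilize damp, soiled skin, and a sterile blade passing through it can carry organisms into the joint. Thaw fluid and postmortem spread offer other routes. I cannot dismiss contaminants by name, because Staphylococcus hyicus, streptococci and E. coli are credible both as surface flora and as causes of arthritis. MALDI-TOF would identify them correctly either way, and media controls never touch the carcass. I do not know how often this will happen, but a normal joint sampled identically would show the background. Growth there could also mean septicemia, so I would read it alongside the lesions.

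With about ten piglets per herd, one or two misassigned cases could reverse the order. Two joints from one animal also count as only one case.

Can I reduce the contamination as well as measure it? A control joint shows the background, but it cannot recover a pathogen hidden under skin flora, and I have too few cases to discard many. Liquid disinfectant may reach hair and folds that a brief flame misses, and it costs almost nothing.

I will therefore remove dirt, apply 70% alcohol, let it evaporate and move the bottle and wipes away before flaming. I will sample a normal-looking joint first, then the two worst, using fresh blades and keeping swabs off the cut edges. Mixed growth in the first batch will show how much background remains.

Each herd's ranking will count piglets with moderate or profuse pure growth from an inflamed joint, giving little weight to species found as often in controls. One convincing isolate per species per piglet goes for susceptibility testing. I will treat close ranks as ties and state that Glaesserella and mycoplasmas remain possible in culture-negative cases.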